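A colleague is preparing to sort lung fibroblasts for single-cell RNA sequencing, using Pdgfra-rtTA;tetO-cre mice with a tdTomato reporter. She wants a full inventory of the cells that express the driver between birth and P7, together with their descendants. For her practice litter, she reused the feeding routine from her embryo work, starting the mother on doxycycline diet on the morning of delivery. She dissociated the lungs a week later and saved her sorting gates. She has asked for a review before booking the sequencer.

The induction should change, because any cell that fails to recombine will be excluded by her gate. Embryos receive doxycycline through the placenta, whereas suckling pups probably obtain too little through nursing. She should give each newborn a single intraperitoneal dose of 100 mg/kg on its day of birth, followed by the 625 mg/kg maternal diet through P7. The improvement is said to be large but has not been quantified. Before sequencing, she can check it on the cytometer by measuring the tdTomato-positive percentage of PDGFRα-stained cells under each schedule.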